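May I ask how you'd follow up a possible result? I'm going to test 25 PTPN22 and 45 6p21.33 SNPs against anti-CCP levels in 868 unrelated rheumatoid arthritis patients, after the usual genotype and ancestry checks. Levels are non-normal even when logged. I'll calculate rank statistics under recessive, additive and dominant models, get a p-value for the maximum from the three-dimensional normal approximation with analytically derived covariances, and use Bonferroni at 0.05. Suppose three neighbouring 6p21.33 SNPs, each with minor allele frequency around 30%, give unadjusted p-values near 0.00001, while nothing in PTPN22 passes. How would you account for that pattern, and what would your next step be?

I'd read that as a real association with anti-CCP level, most likely one signal shared by three SNPs in linkage disequilibrium, and my next step would be conditional analysis including HLA-DRB1.

Could the normal approximation be producing it? Ranks remove the influence of the skewed levels, and at 30% allele frequency even the rarest genotype should contain about 78 patients, which is ample. Your threshold is 0.05/70, or about 0.0007, so the p-values would have to be wrong roughly seventyfold. The approximation won't be that far out here.

So I'd calculate r² among the three and see whether the other two vanish after conditioning on the strongest. Then I'd type or impute DRB1, since its shared-epitope alleles are closely tied to anti-CCP and linkage disequilibrium extends a long way across the MHC. If the signal disappears on adjustment, it is probably tagging those alleles. If it persists, I'd fine-map it and seek replication.

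As for PTPN22, it can influence susceptibility without having a detectable effect on antibody levels among patients.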